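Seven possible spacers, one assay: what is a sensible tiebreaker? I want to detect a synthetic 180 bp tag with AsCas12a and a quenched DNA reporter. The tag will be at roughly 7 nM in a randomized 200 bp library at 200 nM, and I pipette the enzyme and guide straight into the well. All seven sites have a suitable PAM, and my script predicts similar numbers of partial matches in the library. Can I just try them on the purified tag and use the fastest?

Try them with the library in the well. Random DNA slows some AsCas12a guides severalfold more than others, and the faster of two guides on purified tag can be the slower one in your library. This happens even when their decoy sites should be equally frequent, so your script's result doesn't make them equivalent.

Here is the procedure.

1. Look at the first eight bases of each spacer, which form the seed. Guides with purine-rich seeds are generally slowed less than those with pyrimidine-rich seeds, and low GC content seems to help. Keep the purine-rich, low-GC candidates. Drop pyrimidine-rich seeds, particularly those full of uracil, and spacers that fold strongly.
2. Make 15 µl reactions in 1× NEBuffer 3.1 containing 60 nM AsCas12a, 150 nM guide, 6.7 nM double-stranded tag and 200 nM single-stranded DNA fluorophore-quencher reporter. The guide and tag go in last.
3. Give each guide three wells with 200 nM random 200 bp DNA and three without, plus matching no-target controls.
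4. Incubate at 37°C, reading every minute for 16 hours. Subtract the controls, then find when each trace first exceeds half its maximum. That is its half-time.
5. Calculate slowdown = half-time with background ÷ half-time without. Then sort the guides by their half-time with background.

Step 3 matters most. The best seeds lose only about 1.5-fold in speed, but some purine-rich seeds lose threefold, so you cannot read the winner off the sequences.

Be careful to sort on the right number, too. The slowdown tells you how sensitive a guide is to the library, while the half-time in background tells you how long you will wait. A sluggish guide can have an excellent ratio and still finish last.

Use the shortlisted guide that reaches half-maximum earliest in the wells containing the library.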